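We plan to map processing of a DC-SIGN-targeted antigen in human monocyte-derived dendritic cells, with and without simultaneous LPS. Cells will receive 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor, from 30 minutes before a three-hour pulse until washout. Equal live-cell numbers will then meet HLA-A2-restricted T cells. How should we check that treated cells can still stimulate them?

The customary control, abundant minimal peptide, is a strong stimulus, and a response at its ceiling can conceal a partial loss. With chloroquine, for example, surface HLA-A2 can fall while this control stays normal, probably through T cell saturation. Reduced display then gets mistaken for blocked processing.

That mistake requires a drug that lowers HLA-A2. Your three inhibitors leave it unchanged in these cells at this exposure, so the customary control suits your panel.

Load inhibitor-treated and vehicle-treated cells with minimal peptide, wash, and read CD107a/b after 45 minutes of coculture. If peptide responses hold while both proteasome inhibitors reduce the antigen response, that supports cytosolic processing. Interpret your two LPS conditions separately, because TLR4 stimulation can make the same antigen's presentation proteasome-dependent.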